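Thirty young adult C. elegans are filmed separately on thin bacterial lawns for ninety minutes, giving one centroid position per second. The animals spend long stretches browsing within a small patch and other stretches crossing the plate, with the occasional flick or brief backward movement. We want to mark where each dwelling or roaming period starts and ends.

Most people first fit a Gaussian hidden Markov model to log speed. But tracks combine persistent states with momentary jolts. With common variance, the Gaussian log-likelihood ratio is [(x−μ₁)²−(x−μ₂)²]/(2σ²), which grows without bound in x, so one jolt can force a switch.

Letting precision vary between frames with a gamma distribution instead yields Student's t, proportional to (1+z²/5)⁻³ for five degrees of freedom, where z = (x−μ)/s. With s shared between states, the likelihood ratio is bounded. Therefore use these emissions and fix switching at Δt/τ, say 1/86,400 per frame, so that changing state requires sustained evidence.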